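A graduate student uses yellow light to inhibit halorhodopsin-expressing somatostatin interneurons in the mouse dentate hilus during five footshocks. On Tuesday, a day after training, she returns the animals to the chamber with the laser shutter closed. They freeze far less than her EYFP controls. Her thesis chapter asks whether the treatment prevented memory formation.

1. Has she shown failed formation?

No. The memory may emerge only when those interneurons are inhibited again.

2. What should she add?

She should run shock-free OFF-ON-OFF sessions lasting two, three and two minutes in novel and training contexts, counterbalanced. Somatostatin inhibition can trigger freezing in novel surroundings, but other manipulations may require the training context. Findings differ between laboratories, so she must check both.

3. What would reveal a memory?

Freezing would rise with light and fall afterward in either context, with no such change in EYFP controls or opsin mice shocked without light.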